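A genome analyst would readily assume that reads matching the Alu repeat, where none is annotated, reveal a new insertion. But long-established 7SL genes resemble Alu and generate false calls. Excluding their neighbourhoods removes this class while sparing most candidates.

A wildlife surveyor may similarly trust every call or dropping. Yet old droppings look fresh and distant calls sound close, so empty plots appear occupied. Estimating errors for each kind of sign helps. Both problems become tractable once detections are sorted by type.

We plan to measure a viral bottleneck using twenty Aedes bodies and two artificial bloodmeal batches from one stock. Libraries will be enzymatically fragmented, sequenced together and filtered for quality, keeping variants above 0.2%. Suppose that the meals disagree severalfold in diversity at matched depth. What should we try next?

Again, a pooled count accepts every rare detection, letting one recurring mistake masquerade as abundance.

- Invariant viral sites correspond to 7SL genes and empty plots.
- Miscopied bases correspond to misleading reads and signs.
- Extra input variants correspond to false insertions and occupants.

The richer meal is therefore suspect, and averaging could exaggerate the bottleneck.

Specifically, bloodmeals can carry batch-dependent surpluses of rare G>U without acoustic shearing. Blood probably oxidises guanine, though this is untested. Compare all twelve substitution types in genome orientation across both meals and the co-sequenced bodies. If only the richer meal has surplus G>U, adopt the other as baseline, and check that omitting G>U everywhere brings the meals closer.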